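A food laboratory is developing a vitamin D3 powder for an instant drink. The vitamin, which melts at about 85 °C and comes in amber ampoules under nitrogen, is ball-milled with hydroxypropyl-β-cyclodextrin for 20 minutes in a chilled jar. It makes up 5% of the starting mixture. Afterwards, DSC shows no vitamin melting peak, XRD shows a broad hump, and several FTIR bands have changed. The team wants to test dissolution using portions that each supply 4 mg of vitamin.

**1. The vitamin melts at a modest temperature and needs protection from air and light. Why does that matter when reading these results?**

Such a fragile compound may degrade during milling. Chilling removes heat from the jar as a whole, but brief heating and shear persist wherever balls collide. A damaged powder can lack a melting peak, diffract weakly and show altered bands, just as a good complex does. The results therefore prove neither survival nor inclusion. Susceptible compounds can lose a third or more, although the evidence is too limited to predict a figure for this vitamin.

**2. What must the team do before weighing the portions?**

It must measure intact vitamin. The team should extract several samples of fresh powder and use an HPLC method that separates vitamin D3 from its isomers and oxidation products. An unmilled mixture, treated identically, shows whether extraction is complete.

Loading is the mass of intact vitamin divided by the mass of powder. Recovery is that loading divided by 0.05, after allowing for water gained or lost. The portion weight is 4 mg divided by the loading.

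For illustration, a loading of 3.5% would mean 70% recovery and a portion of about 114 mg. The 80 mg suggested by the recipe would supply only 2.8 mg, so full dissolution would be misread as 70%.

**3. What should follow a low recovery?**

The team should first extract for longer and assay rinses of the milling parts, since the vitamin might merely be unextracted or stuck. If a large gap remains, the process should change, because adding powder puts more cyclodextrin and any breakdown products into the drink. Spray-dried and freeze-dried versions can be compared by recovery. If milling is unavoidable, a gentler run sampled over time will show whether the crystals vanish before content declines. Whichever route is chosen, dissolved and undissolved vitamin should add up to the assayed amount at the end of the test.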